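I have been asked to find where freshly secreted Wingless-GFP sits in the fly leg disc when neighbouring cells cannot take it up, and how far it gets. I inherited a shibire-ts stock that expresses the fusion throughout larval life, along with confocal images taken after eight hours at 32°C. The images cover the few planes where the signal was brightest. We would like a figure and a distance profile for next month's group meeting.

Most people would return to those bright planes and collect more discs. But these larvae made the protein for days before the block, so the brightness could reflect redistributed old protein or a larger total dose. Hedgehog in the wing disc shows the danger. After a Dynamin block, constitutively expressed protein builds up on basal membranes, while protein induced with the block forms apically biased puncta without that buildup. I cannot assume Wingless has the same polarity, so it needs its own comparison.

The change that matters most is to start expression and the block together. I will add Gal80ts, raise larvae at 18°C and shift them to 32°C for 8 or 24 hours. Producing cells will get a fluorescent marker and wild-type Dynamin to preserve their own trafficking. Alongside, I need uninduced, unblocked and constitutively expressing discs.

Next I will collect stacks through the whole epithelium and lumen at about 0.5 µm spacing, choosing display planes only after seeing XZ views. I must check whether peripodial cells also express the fusion.

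I will set intensity and volume thresholds so that uninduced discs yield almost no particles, starting with a minimum of 0.03 µm³. If the signal forms a continuous sheet, counting will be unreliable. Otherwise I will measure each particle's shortest 3D distance to the source, bin the distances and divide by that disc's total before averaging. I will compare per-disc medians, 90th percentiles and fractions within a Wingless target domain. Orthogonal views against phalloidin will help me score surface association, since a dot need not be an endosome. A working block should leave few cytoplasmic dots in receiving cells.

I will fix quickly because cooling can release the block, and inspect unshifted discs for leakage. Fixation may destroy thin protrusions, and my figure will show where protein accumulates without establishing its route.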